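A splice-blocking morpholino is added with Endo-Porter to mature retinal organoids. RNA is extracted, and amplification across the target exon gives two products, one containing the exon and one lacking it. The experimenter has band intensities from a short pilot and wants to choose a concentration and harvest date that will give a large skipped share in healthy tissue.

Begin with the measured fraction, f = skipped / (skipped + full-length). The oligo alters only transcripts that are still being spliced. Let p be the fraction of new transcripts skipped. With steady production and a shared decay constant k,

df/dt = k(p − f).

Thus f rises whenever p exceeds it. Slow penetration and endosomal escape would make p grow gradually. Morpholinos resist degradation, and nondividing cells do not dilute them, so p need not soon fall. The measured fraction can then increase for weeks, and an early harvest understates what a dose will achieve.

Higher concentrations can raise p, but become toxic from roughly 25 µM. That leaves time and repetition as the first things to change. Hold near 10 µM, check lactate dehydrogenase release, and follow single and weekly dosing for at least four weeks against age-matched control-oligo cultures. Plan on f reaching about a third and above a half, respectively.

This mechanism is untested and the sizes are tentative. Check by plotting f weekly, continuing longer if you need the peak.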